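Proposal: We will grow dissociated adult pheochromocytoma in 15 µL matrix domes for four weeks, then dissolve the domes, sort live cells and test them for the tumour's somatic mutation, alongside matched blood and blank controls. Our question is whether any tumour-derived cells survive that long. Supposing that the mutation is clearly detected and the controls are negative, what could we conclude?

Review: The harvest takes one compartment of a larger culture. Such sampling lowers totals and skews composition whenever the material left behind is substantial and distinctive. That may well happen here, since pheochromocytoma organoids can emerge outside the dome from about two weeks, while cells inside contract into a separate dense cluster.

To mislead, however, the omission must bear on the claim, and the applicants ask only whether any tumour-derived cells survive. Live cells carrying the mutation establish that, whether they come from an organoid or from the cluster. Nothing remaining on the well floor could undo the finding.

I support the ordinary dome harvest as written. Given the proposed result, the applicants should conclude that some tumour-derived cells remain alive after four weeks in culture.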